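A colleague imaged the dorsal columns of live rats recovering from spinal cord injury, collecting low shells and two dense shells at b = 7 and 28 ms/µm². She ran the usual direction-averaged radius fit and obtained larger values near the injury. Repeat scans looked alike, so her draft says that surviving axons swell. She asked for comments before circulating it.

The draft establishes precision, but swelling does not follow. Injury also changes astrocytes, whose processes could enlarge the fitted radius at every visit.

The existing scans allow a test. A single axonal compartment must give the same radius through its spherical mean (SM) and its spherical variance (SV). These are the order-zero and order-two coefficient norms of a Rician, sixth-order harmonic fit, normalized to b = 0. She should pool them to an SNR around 100, excluding disorganized tissue, where SV collapses.

She should then put √b·SM and b^(3/2)·SV/(2bD∥ − 3) in turn as y into r⁴ = ln(y₁/y₂)/(κ₂ − κ₁). Each shell's κ is 7γ²G²δ/(48D₀), from the gyromagnetic ratio, gradient strength, pulse length and D₀ ≈ 2.5 µm²/ms. Her low shells supply parallel diffusivity D∥.

A paired offset that neither simulated noise nor plausible D∥ explains suggests unmodeled signal, although its glial origin would remain unproven. Substituting SV would not rescue the claim, because it removes somas while retaining processes, and is usually just less inflated. She should then present both as effective MR radii.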